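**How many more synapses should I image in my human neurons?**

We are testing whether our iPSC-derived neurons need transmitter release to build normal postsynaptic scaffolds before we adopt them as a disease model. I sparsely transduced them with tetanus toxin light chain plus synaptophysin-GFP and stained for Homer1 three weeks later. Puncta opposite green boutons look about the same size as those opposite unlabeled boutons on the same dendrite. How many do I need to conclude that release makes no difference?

**Best answer**

No number will settle it yet, because your unlabeled boutons may also be silent. The toxin acts catalytically and can destroy VAMP2 at expression levels where GFP is invisible, so discarding dim boutons will not help. If half the controls are silent, you lose about half the effect, and extra imaging only makes that biased estimate more precise.

Change the comparison as follows.

1. On one day, give sister coverslips either your current virus or a matched synaptophysin-GFP-only virus, with equally sparse labeling.
2. In both groups, measure only Homer1 puncta clearly contacted by a green bouton. This matters most, because the controls are now toxin-free and share any viral preference for particular neuron types.
3. Choose receiving cells without GFP in the soma or dendrites, to lower the risk of postsynaptic toxin expression.
4. Analyze coverslips as the treated units, with each differentiation as a block.
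5. Stain spare coverslips for bassoon and uncleaved VAMP2, and pick boutons with the VAMP2 channel hidden.
6. Score the VAMP2-negative fraction among non-green boutons in toxin cultures (q), green boutons in those cultures (s), and boutons in toxin-free cultures (b). The silent share of your old controls is f ≈ (q − b)/(s − b).
7. Confirm the block with depolarization-evoked FM dye loading. Since your claim concerns development, include a check before synapses form.
8. Compare overall activity between groups, for example by calcium imaging. Separate networks can differ, so this design alone cannot prove that an effect is synapse-specific.

The evidence for invisible silencing is qualitative and comes from one culture system, so you need your own f for human cells. If it is small, your neighbor comparison is informative. Homer1 may truly be unaffected, but call the result inconclusive until you have measured f or run the new controls.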